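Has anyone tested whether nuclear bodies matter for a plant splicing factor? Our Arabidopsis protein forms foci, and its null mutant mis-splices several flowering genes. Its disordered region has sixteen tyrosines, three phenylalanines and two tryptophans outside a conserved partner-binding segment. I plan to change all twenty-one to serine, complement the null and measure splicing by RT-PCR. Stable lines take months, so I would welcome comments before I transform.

Start with only the tyrosines, your most abundant aromatic, and widen the substitution only if condensation persists at matched concentrations. Mutate the phenylalanines and tryptophans separately. Sparing a binding segment does not guarantee function. In TDP43, two tryptophans outside the conserved helix support splicing yet are unnecessary for droplets, whereas changing just phenylalanines to serine blocks condensation and largely preserves splicing. Your twenty-one changes could similarly break two things at once. Establish the dispensable type afresh for your protein. A noncondensing variant that complements at matched expression argues against a requirement, but failure alone is ambiguous.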